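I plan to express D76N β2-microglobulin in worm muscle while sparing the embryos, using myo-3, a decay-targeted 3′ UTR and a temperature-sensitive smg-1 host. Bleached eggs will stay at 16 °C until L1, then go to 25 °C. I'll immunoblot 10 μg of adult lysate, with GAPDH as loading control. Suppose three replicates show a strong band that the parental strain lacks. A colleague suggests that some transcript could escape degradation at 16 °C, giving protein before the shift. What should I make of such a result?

The smg-1 switch relies on nonsense-mediated decay, which lowers transcript levels without abolishing them, so a little protein at 16 °C is plausible. But any early protein is still the product of your transgene, and an embryo's contribution would be tiny beside that of much larger muscles expressing it for about two days at 25 °C. Leakage would matter if you claimed that embryos contain none, which an adult blot doesn't address.

A strong band near 12 kDa in three replicates, absent from the parent with comparable GAPDH, means that your strain expresses D76N β2-microglobulin in adults under your induction protocol. You can go on to characterise those animals.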